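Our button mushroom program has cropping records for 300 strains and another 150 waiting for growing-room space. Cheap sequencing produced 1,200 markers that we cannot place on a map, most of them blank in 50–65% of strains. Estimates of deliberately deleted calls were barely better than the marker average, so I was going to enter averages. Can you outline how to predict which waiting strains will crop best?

Test a second way of filling the table before committing. With this many blanks, averages make strains look too alike. Random forest imputation may restore useful kinship information across many markers while barely improving any single call, and its advantage tends to grow as data get sparser.

Pool the genotypes of all 450 strains, excluding cropping records. Starting from averages, model each marker's real calls from the remaining markers with 100 regression trees, taking the most complete marker first. Update its blanks without rounding. Cycle up to ten times, calculating sum((new − old)²)/sum(new²) each time. If that quantity increases, stop and retain the cycle before.

The essential step is to cross-validate crop yield with GBLUP, giving the forest table and the average table the same repeated splits. Check within strain groups as well as overall. Rank the waiting strains with whichever predicts yield better, regardless of the deleted-call score. Experience with this comes from cereals, so only that comparison will show whether mushrooms benefit.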